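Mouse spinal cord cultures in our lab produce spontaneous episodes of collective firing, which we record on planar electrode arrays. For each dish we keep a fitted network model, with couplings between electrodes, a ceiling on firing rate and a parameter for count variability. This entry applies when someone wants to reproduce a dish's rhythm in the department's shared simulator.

Most people would copy the weights and accept default Poisson spiking. Expect frequent, overlong bursts, because negative-binomial noise supplies runs of zeros that appear to end saturated firing.

1. Keep the fitted weights, since refitting under Poisson tends to make bursts very sparse.
2. For each electrode and bin, independently draw g from Gamma(shape r, scale 1/r), using the model's negative-binomial shape r. Sample Poisson(gλ), where λ is the predicted count, to recover the original distribution.
3. Compare free-running burst durations and intervals with the dish's, because the evidence is qualitative and cortical.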